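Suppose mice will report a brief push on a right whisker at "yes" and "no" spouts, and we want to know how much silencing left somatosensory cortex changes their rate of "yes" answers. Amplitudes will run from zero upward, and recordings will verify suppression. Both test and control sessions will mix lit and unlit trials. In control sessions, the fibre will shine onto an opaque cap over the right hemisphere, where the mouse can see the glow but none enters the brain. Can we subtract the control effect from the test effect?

The usual approach subtracts the control, and its flaw appears when that control silences the other hemisphere. To see why, write the lit-minus-unlit change in "yes" rate at each amplitude as a sum. Let V be the effect of seeing light, C that of contralateral silencing, and I that of ipsilateral silencing.

Test sessions give V + C. Ipsilateral silencing would give V + I, making the difference C − I. In two-port whisker detection, C is negative and I is positive, so this difference exaggerates the deficit. Findings vary among labs, and anyone using that design should check I against unlit trials, blanks included, and then see whether bilateral silencing cancels any shift.

Here, however, the cap keeps light out of the brain. Neither cortex is silenced in control sessions, so there is no I term, and (V + C) − V = C.

That is the quantity requested, whether it reflects bias, sensitivity or both. Go ahead with the ordinary subtraction at every amplitude, and report it with confidence intervals.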